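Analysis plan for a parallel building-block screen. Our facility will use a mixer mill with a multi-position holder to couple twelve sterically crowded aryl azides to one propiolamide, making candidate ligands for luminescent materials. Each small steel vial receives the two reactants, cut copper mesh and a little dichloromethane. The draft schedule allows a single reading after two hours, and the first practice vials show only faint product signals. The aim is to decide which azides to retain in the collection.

No azide will be classed as unreactive until it has been milled with sodium ascorbate for 8 h. Metallic copper seems to need no reductant, but with crowded partners, omitting it and stopping early can depress yields severalfold. The draft screen could therefore discard useful compounds.

Each azide will first be assessed for thermal and impact sensitivity and freed of sodium azide, which gives explosive products with copper or dichloromethane. Paired vials will contain alkyne, 1.5 equiv azide and eight times the alkyne's mass of acid-cleaned mesh. One vial in each pair will also receive 1.0 equiv ascorbate. Separate pairs will be stopped at 3, 6 and 8 h.

The primary outcome will be the 8 h yield with ascorbate, determined by quantitative NMR. Reactions still advancing will be given longer. We will record mesh etching as supporting evidence only.

The benefit is documented for very few compounds and may differ in this holder. We will verify it from the difference within each pair at the same time point.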